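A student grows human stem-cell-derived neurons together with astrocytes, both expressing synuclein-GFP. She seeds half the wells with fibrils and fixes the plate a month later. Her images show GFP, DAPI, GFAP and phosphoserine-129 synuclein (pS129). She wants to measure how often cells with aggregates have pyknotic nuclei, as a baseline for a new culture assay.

Green inclusions form as tagged synuclein aggregates, while pS129 staining depends on an additional modification.

1. Which signal should define inclusions? She should use compact or flame-shaped GFP, thresholded against unseeded wells, and score pS129 afterwards.
2. Why not require both? In mice, the uncommon pS129-negative inclusions often mark dying cells. This may differ in culture, so she should compare pyknotic fractions with and without them.
3. Why count GFAP-positive hosts separately? Astrocytes may long outlast inclusion-bearing neurons, filling the denominator with survivors and masking neuronal death.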